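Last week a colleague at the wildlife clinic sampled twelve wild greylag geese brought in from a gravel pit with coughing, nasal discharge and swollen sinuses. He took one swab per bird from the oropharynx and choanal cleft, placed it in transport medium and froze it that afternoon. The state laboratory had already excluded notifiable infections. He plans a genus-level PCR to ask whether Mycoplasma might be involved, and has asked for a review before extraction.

The sampling site is appropriate, and he should proceed with these swabs.

Throat samples mislead when the aim is to count carriers among apparently healthy wild geese. Such birds commonly harbour mycoplasmas in the cloaca, just as farmed geese can, and the modest evidence available suggests that throat swabs miss most of them. These greylags, though, have respiratory signs. The question is what is present in the affected airways, and he has sampled there. A cloacal positive could easily reflect background carriage and would say little about a swollen sinus.

I recommend the ordinary diagnostic sequence.

1. Hold the swabs at −20 °C or below until extraction, and link each to that bird's clinical record.
2. Extract DNA alongside a blank. Run the genus-specific 16S rRNA PCR with positive, no-template and internal amplification controls.
3. Dilute or re-extract any inhibited sample and retest it before calling it negative.
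4. Identify positives with suitable species-specific PCRs, and sequence the 16S product when those give no match.
5. Investigate other causes in parallel, including other bacteria, respiratory viruses and Aspergillus, as the attending veterinarian advises. If a bird dies, submit sinus, trachea, lung and air sac for histology and testing.
6. Report the number positive out of the number tested, specifying that these were upper-airway swabs from clinically affected greylags.

The conclusions should stay within that scope. Mycoplasma DNA in an inflamed airway makes the organism a candidate, but attributing the illness to it requires compatible lesions and consideration of the alternatives. Negative swabs would make its involvement less likely without excluding infection deeper in the respiratory tract. Neither outcome estimates carriage among the healthy geese still at the gravel pit, which would need a separate survey.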